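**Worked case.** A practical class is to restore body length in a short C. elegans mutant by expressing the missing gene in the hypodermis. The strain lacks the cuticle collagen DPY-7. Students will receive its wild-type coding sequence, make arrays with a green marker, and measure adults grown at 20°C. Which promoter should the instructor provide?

Rescue depends on matching supply to demand in time as well as in place, so a driver can suit a tissue without suiting a protein. That may be why rol-6 and dpy-7 promoters sometimes leave Smad mutants short. With a Smad, inconsistent results among laboratories call for checking drivers, beginning with elt-3, and for retesting failures together with pharyngeal expression.

Such a mismatch requires a protein whose needs differ from a collagen's. The missing protein here is itself a cuticle collagen, normally made in bursts as each cuticle forms, and collagen promoters are well suited to expressing it.

The instructor should provide the dpy-7 promoter. Students can inject that one construct with the marker, establish several lines from fluorescent larvae, and compare adult carriers with their non-transgenic siblings.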